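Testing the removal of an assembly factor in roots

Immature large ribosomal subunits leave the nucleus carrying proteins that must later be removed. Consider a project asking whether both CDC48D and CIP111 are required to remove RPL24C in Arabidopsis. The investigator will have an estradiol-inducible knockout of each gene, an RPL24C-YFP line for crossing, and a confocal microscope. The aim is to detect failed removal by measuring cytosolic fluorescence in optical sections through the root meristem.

Although the substrate seems the natural protein to watch, YFP-NOG1-1 is the better reporter here. RPL24C-YFP lights the cytosol about as strongly as the nucleolus, and either knockout reduces that cytosolic fluorescence. The images thus give no sign of the accumulation that native RPL24C shows in cytosolic 60S fractions of CDC48D knockout callus. Masking by the baseline and interference by the tag are both possible explanations, but neither is proven.

Cross YFP-NOG1-1, which is normally nuclear, into both lines. Expose seedlings to 5 µM β-estradiol at five days old and image them at eight days, confirming the knockout. Record several induced and mock roots of equal age with unchanged settings. A positive result is a background-corrected cytosolic gain that stands out from control variation. BUD20-YFP can be scored for a gain as well.

The link to RPL24C rests on the yeast order of factor release and is therefore indirect. When the conclusion concerns RPL24C itself, pair the images with mass spectrometry of cytosolic 60S fractions, comparing its share of total signal in knockout and wild-type callus.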